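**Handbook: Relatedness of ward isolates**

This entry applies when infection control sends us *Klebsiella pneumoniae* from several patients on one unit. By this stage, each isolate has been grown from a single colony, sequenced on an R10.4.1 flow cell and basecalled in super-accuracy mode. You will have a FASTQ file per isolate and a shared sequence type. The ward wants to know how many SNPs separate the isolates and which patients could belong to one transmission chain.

SNP distances arise from aligning reads, calling variants and counting differences, so any variant the caller drops distorts them. Clair3 labels some well-supported SNPs heterozygous, and its precise haploid mode discards them without warning.

1. Map about 100× of reads to a close, complete reference. For each new species, compare mapping and assembly calls with Illumina results, because neither approach always wins.
2. Run Clair3 with the model matching the basecaller and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. These settings cover all contigs and exclude noisy heterozygous calls.
3. **Call the same alignments with PACU or BCFtools.** This matters most, because a SNP dropped in every carrier never appears on Clair3's list for rechecking.
4. Filter each set separately, starting near allele frequency 0.8 and choosing quality cutoffs from its own scores. The Illumina conventions of 0.9 and quality 30 reject too much.
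5. **Pool sites across callers and isolates, then recount bases in every isolate.** Enter N without a clear majority on both strands. Assuming that absence means reference creates false differences.
6. Rerun Clair3 without the haploid option to examine disagreements. Restore a heterozygous call only with support from the second caller and the counts, since most such calls are false.
7. Retain repeats with unique mapping and normal depth, because blanket masking removes SNPs that long reads resolve.
8. Apply Gubbins where recombination is relevant. Compare its removals between callers, as inconsistencies can leave hundreds of extra sites in diverse lineages.
9. Compare sites, alleles and trees between callers, since equal distances can conceal different SNPs. Report conflicting branches as unresolved, and check borderline clusters against polished assemblies.

Use pure cultures only. Evidence for the mislabelling is narrow, pooling and rescue are unbenchmarked, and both callers can share basecalling errors. Repeat the Illumina check after software updates.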